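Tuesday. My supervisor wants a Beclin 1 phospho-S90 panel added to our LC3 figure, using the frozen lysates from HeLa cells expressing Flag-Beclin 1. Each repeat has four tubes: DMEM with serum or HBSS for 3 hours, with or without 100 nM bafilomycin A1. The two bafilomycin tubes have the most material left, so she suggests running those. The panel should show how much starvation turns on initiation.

That pair alone won't answer her question. This much bafilomycin raises phospho-S90 even in fed cells, so I'd be dividing by a stimulated baseline and could understate starvation. I need the drug-free tubes, however little is left.

I'll run all four and take P as phospho-S90 over total Beclin 1. The figure gets P(HBSS)/P(DMEM) from untreated cells. I'll report P(DMEM with drug)/P(DMEM) beside it, without assuming that the effects add. The drug effect's size is poorly established, so I need our own number.

Reactive oxygen species are the likely cause, though support is thin. I'll give separate fed dishes 5 mM N-acetylcysteine for 1 hour, then drug or vehicle, and see whether the induced band disappears. S90A can settle any doubt about its identity.

The treated tubes still serve for flux, which is loading-normalized LC3-II with drug minus without in each medium. I'll check that against p62 loss in untreated lanes. If the drug rivals HBSS on S90, I'll look for a shorter exposure that still accumulates LC3-II.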